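At a glance, biotin-tagged tissue stained using avidin and Deep Space Black looks useless for protein capture, since avidin occupies the tag. That judgment wastes samples. After hot detergent extraction, its protein profile resembles unstained tissue's, probably because avidin unfolds and releases the tag. A step presumed to erase a signal may leave it recoverable.

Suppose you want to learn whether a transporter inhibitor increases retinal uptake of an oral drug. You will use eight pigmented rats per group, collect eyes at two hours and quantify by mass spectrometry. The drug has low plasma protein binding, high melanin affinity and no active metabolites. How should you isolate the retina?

This task invites rejecting a useful treatment to protect the analyte, whose durability is easily underrated.

| Part | Stained tissue | Eye |
|---|---|---|
| Signal | Tagged protein | Drug |
| Feared step | Staining | Fixation |
| Cautious choice | Discard it | Dissect fresh |
| Cost | Lost precision | Pigment inflates retinal values |

Carryover in both groups could mask the inhibitor's effect. Unlike biotin, however, the drug isn't covalently attached, so its retention needs checking.

Brief fixation releases retina more cleanly and, on limited evidence, loses little drug from pigmented eyes. Why is unknown. Take any fluids before enucleation, then fix in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature and lift the retina. Confirm separation histologically, and check recovery against fresh fellow eyes using the combined posterior layers.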